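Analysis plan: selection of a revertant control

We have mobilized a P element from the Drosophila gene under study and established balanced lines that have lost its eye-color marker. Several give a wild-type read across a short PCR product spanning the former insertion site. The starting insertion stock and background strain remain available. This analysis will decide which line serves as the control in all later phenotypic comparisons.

Excision may leave an indel of a few bases 1–2 kb away, beyond the short read and invisible on a routine gel. We will therefore sequence overlapping amplicons from homozygotes, covering the whole gene, its promoter and at least 2 kb on each side of the site, regardless of band size. Reads will be compared with the parental stock and background strain to exclude existing polymorphisms, and new changes confirmed by independent PCR. Because the frequency of such lesions is unknown, only a line verified throughout will qualify as the control.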